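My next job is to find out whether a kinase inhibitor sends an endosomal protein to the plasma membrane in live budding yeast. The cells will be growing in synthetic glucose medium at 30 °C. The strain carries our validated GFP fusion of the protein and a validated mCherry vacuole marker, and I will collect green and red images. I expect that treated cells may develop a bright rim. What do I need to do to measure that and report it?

A rim in yeast reminds me of the trouble with mTagBFP2. Many fusions of that blue protein to internal organelle proteins can show a plasma membrane ring in one experiment and look normal in the next, which can imitate a treatment effect. It probably comes from the tag, although background in the blue channel could also explain it.

My protein carries GFP, my marker carries mCherry, and I am collecting only green and red light. Neither explanation can apply to these images. Validated green and red markers need no check for that ring under my growth conditions, so I have no reason to build another strain or add blue-channel controls. The ordinary comparison will do.

First, I will grow the strain to mid-log phase and split the culture, giving one half the inhibitor and the other an equal volume of solvent.

Second, I will incubate both for the same time and mount them in the same way, keeping the inhibitor present in the treated sample.

Third, I will set exposures that avoid saturation and hold them fixed for both samples. I will choose fields in transmitted light so that bright rims do not influence my choice, and focus through the middle of the cells.

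Fourth, I will confirm that the solvent-treated cells show the usual endosomal spots and normal vacuoles.

Fifth, I will hide the sample names and score the fraction of cells with a continuous green rim, using one criterion throughout.

Finally, I will repeat this with independent cultures, as I would for any localization result, and compare treated and control fractions within each repeat.

If the inhibitor consistently increases the fraction of cells with a green rim, I will report that it moves the GFP fusion to the cell surface. I am booking the microscope and using the strain as it is.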